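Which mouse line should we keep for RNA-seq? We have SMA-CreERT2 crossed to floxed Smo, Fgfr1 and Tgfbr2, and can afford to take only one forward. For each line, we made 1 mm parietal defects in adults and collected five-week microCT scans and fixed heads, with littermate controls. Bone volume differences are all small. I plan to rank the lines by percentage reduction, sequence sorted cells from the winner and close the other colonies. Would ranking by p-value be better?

Keep all three colonies for now, because either ranking could mostly reflect noise. Something like 60% of repair bone in this model is laid down along the dura, and SMA-CreERT2 reaches few cells there.

The fraction of new bone lost is the sum, over sites, of share × local loss. A gene whose deletion halves the other 40% costs only 20% overall. If 70% of the bone you scanned is old, that becomes 6%, which animal variation can easily bury. Cropping to the hole throws away new bone on the surrounding surfaces.

Build your ranking this way instead:

1. Injure reporter mice and give them the tamoxifen schedule used for your knockouts. A shorter tracing schedule may label different cells.
2. Name the labeled sites, probably the outer surface and leading edge, as primary before viewing mutant sections. Keep the dural surface as an internal comparison.
3. Decalcify your five-week samples without scraping either surface. Cut sagittally through each defect's center and stain with H&E.
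4. Fix a flank length for all samples. Start at 0.5 mm and lengthen it if pilot sections show growth farther out.
5. Identify new bone by the cement line, staining and collagen alignment. Density thresholds separate it poorly from old bone.
6. Trace it separately above the old outer cortex, beyond the cut edge and under the old inner cortex. This separation matters most. Average each area per mouse.
7. Compare each line with its littermates at each site, with confidence intervals. Leave total new bone and microCT as secondary. If you later add a drug, include vehicle groups and test the genotype-by-treatment interaction.

Sequence the line with the most convincing loss where the reporter is active, and collect cells from those sites. If the intervals overlap broadly, add animals before choosing. Normal dural bone should count against none of the genes, since they were scarcely deleted there. Finally, check the shares in your own controls, especially if the mice were aged or the dura was damaged.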